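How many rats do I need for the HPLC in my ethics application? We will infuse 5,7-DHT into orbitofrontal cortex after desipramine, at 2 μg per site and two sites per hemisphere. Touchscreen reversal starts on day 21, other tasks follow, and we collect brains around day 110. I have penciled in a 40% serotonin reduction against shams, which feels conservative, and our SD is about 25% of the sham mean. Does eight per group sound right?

Your arithmetic works, but the reduction to plan for on day 110 is about zero. A local infusion mostly leaves the raphe neurons intact, and orbitofrontal serotonin can be fully restored in roughly three months, probably by regrowth. You could expect some lasting deficit in medial prefrontal cortex, or a large one after intraventricular infusion, but neither applies here.

Apply for a satellite cohort with the same surgery and its own shams, and collect it on day 21, when depletion should be around 80%. For 80% power with two-sided alpha at 0.05, use n ≈ 16 × (SD/difference)² + 1. Your figures give 16 × (25/80)² + 1, which rounds up to three per group. I would request five to cover attrition and uncertain variance. Compare raw concentrations with shams, including dopamine, noradrenaline and neighboring cortex.

The satellites verify your procedure rather than individual touchscreen rats. Use day 110 to describe recovery, and never drop an animal for having normal serotonin then. There is little evidence about the weeks in between, so add a collection at the end of reversal if you need to claim depletion throughout.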